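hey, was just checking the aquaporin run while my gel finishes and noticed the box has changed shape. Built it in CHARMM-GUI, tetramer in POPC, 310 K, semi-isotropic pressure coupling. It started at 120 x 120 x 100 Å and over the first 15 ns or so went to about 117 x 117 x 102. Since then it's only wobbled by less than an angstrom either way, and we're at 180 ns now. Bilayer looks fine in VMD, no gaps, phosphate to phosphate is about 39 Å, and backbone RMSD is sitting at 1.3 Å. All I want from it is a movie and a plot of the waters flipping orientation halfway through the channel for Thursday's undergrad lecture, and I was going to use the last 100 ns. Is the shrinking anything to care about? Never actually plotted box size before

No, that's normal equilibration, and your last 100 ns are fine to use. CHARMM-GUI builds the box from estimated lipid areas and approximate water packing, then the barostat lets it settle. Yours lost about 5% in area and grew slightly taller, as semi-isotropic coupling allows. It has been steady for 165 ns, 39 Å is right for POPC, and 1.3 Å RMSD is a well-behaved protein.

For the plot, centre the tetramer, rewrap the waters as whole molecules and align the frames. Select waters in a cylinder of about 5 Å radius around each monomer's pore, updating the selection every frame and leaving out the tetramer's central cavity. Measure z from the midpoint of that monomer's two NPA asparagines, then average the cosine of the angle between each water dipole and the z axis in 1 Å bins. Pooling all four pores with a frame every 100 ps should be plenty. You should see the sign change at the NPA motifs and the curve fade to zero in bulk water. If it looks washed out, check that each cylinder is centred on its pore.

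For the movie, show one monomer from the side as a transparent cartoon, with the two asparagines as sticks and the pore waters as spheres. In VMD, tick "Update Selection Every Frame" in the representation's Trajectory tab. Find one water that passes the NPA region, give its oxygen a bright colour and show just the few nanoseconds around its passage. Leave trajectory smoothing off for the waters, because averaging distorts them as they rotate.

If your saved frames are too far apart to catch the flip, run another 5 to 10 ns, saving every 1 to 2 ps. A still of the water file, with hydrogens pointing away from the centre in both halves, also makes a good opening slide so the students know what to watch for.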